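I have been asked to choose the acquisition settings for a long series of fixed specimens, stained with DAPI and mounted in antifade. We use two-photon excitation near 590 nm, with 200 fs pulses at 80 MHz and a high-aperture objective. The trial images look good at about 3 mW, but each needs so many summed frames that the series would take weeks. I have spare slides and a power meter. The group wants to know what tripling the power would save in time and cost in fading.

The usual estimate makes signal quadratic in power and bleaching cubic, predicting 27 times faster fading and triple the bleaching per finished image. But bleaching exponents do not transfer reliably between dyes. For mounted DAPI under these conditions, I should expect a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7.

For a power ratio r, fading per frame scales as r^b. At equal photon counts, frame number scales as r^(−s) and bleaching dose as r^(b−s). Tripling should therefore give 3–9 times faster fading, up to 6.5 times fewer frames and 0.5–1.4 times the dose, which is roughly unchanged. I will budget for the upper end. Saturation may begin around 7 mW, and if signal rises only fivefold, the dose could reach 1.8 times.

These exponents rest on little evidence and the doses are calculated, so I will check them.

1. I will use stained specimens in our actual mountant, since DNA binding and antifade alter the dye's behaviour.
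2. I will measure signal per frame, S, against power at the specimen and fit s on logarithmic axes below any flattening. On returning to low power, recovered signal means saturation, while lasting loss means bleaching.
3. I will record decays on fresh fields at three or more powers spanning our range, correct for laser drift and fit the rate per frame, k, using initial slopes for nonexponential curves. The slope of log k against log power is b.
4. I will compare k/S, the bleaching cost per detected photon, and take the fastest acceptable setting. For exponential decay, N frames lose 1 − exp(−kN).
5. I will inspect count-matched images for dimming, structural damage and changes in our measurement.

Any new wavelength needs a repeat, comparing unnormalised decays because a faster-fading setting can stay brighter for many frames. Live cells, other dyes, other mountants and different pulses also need their own measurements.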